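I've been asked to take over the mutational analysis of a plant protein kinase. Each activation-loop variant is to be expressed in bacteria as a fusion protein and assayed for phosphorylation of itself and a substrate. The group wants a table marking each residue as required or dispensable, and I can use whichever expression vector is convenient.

A quick table could assign a residue to either column depending on which construct I happened to make. That happens with Arabidopsis SnRK2.6 Y182F, which looks competent fused to MBP and almost inert fused to GST. A healthy wild-type lane gives no warning, because wild type works as both. I can't assume the tag is the culprit, or that my variants will follow suit, but I should look.

I'll therefore use both vectors, confirm the sequences, and include wild-type and kinase-dead versions in each. Every comparison gets equal moles of enzyme, early time points, a shared gel and a repeat purification.

The table needs numbers for each tag: (variant rate − dead rate)/(wild-type rate − dead rate), from the linear range, with separate entries for self and substrate. Variants whose numbers consistently differ beyond batch variation get marked construct-dependent and provisionally impaired. I'll try those without their tags, remembering that cleavage may not undo misfolding.

I'll reserve the dispensable column for variants that rescue a null plant from the native promoter, matching a wild-type rescue at comparable abundance.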